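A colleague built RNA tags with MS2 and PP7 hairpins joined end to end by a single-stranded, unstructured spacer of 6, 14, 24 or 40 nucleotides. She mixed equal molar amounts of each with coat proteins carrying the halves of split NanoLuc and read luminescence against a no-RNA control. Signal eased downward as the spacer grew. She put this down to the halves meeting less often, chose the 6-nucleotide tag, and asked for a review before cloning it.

Her reading is sound. Spacer length needs more care when the spacer pairs into a helix within a rigid junction. There, every two added nucleotides rotate one hairpin by about 33 degrees, so a half turn can extinguish the signal and a full turn can partly restore it. Her spacers are unstructured, however, and let the hairpins swivel at every length. There is no fixed angle to calculate and no periodic rebound to search for. A longer tether simply makes encounters less frequent, and she should clone the 6-nucleotide tag as planned.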